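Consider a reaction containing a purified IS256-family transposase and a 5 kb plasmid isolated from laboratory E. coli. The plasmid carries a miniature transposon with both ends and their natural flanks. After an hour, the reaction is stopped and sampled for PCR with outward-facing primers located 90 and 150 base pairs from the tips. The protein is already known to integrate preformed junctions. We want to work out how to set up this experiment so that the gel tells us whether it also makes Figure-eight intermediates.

Most people would use the plasmid as isolated, since supercoiling helps several transposases pair their ends. To see why that can fail, follow the signal back to its source.

A true band measures 90 + 150 base pairs plus a short spacer and requires a joined strand. Early in the reaction, approximately,

junctions = donor molecules × joining rate per donor × time.

Joining is inefficient, so a lower rate can push the product below detection. That rate belongs to the donor's topology during incubation, and supercoiling can depress it. Integration has its own rate, which supercoiled target can raise, so success there cannot guide the choice of donor.

It follows that we must change topology before incubation. Cutting afterward affects amplification but adds no junctions. We therefore cut once in the backbone, preserving ends and flanks, and then add enzyme. We run equal supercoiled donor for comparison, linearize it after stopping, include one-ended and enzyme-free controls, and sequence the product.

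This preference is documented for only one enzyme and its mechanism is untested. Quantitative PCR on linear, relaxed and supercoiled donors would measure it for ours.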